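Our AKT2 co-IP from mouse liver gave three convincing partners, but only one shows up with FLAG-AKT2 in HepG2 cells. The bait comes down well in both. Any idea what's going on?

My best bet is that HepG2 cells either lack the two missing partners or aren't in the right signalling state. They differ considerably from adult hepatocytes, and liver lysate also contains proteins from other cell types. Start by blotting liver and HepG2 inputs side by side, checking that your antibodies recognise the human proteins. If a partner is scarce, co-express it or move to primary mouse hepatocytes.

If both are present, try matching the physiology, since AKT2 contacts can depend on whether the mice were fed or fasted. Serum-starve the cells overnight, then compare untreated cells with 100 nM insulin for 10 to 15 minutes, confirming the response with phospho-AKT Ser473/474. Use the same lysis buffer as for liver, with phosphatase inhibitors, and keep the lysate concentrated.

The next suspect is the construct. The tag may obstruct binding, or excess FLAG-AKT2 may fill the beads with bait that has no partner attached. The quickest test is to IP endogenous AKT2 from untransfected HepG2 with the antibody you used for liver, provided it recognises human AKT2. If the partners return, bring expression down towards endogenous levels, then try moving the tag to the other end.

It's also possible that the liver antibody captures those two proteins directly, or through AKT1, which an IgG control wouldn't reveal. Suspect this if they appear with that antibody but never with FLAG. A second AKT2 antibody against a different epitope or a reciprocal IP will help, and Akt2 knockout liver is the strongest control if you can get some.

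I'd check the inputs first, then run endogenous and FLAG IPs with and without insulin in one experiment, including untransfected cells on FLAG beads. If the partners are expressed but still missing, try 1 mM DSP on PBS-washed cells for 30 minutes at room temperature, quenched with 20 mM Tris, to hold weak contacts. Should that fail too, I'd pursue those two in primary hepatocytes.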